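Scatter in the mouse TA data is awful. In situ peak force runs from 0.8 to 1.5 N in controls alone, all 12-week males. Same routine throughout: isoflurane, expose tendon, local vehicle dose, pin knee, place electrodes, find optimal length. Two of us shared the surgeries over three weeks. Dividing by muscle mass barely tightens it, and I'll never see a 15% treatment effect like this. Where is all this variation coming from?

My first suspect is the vehicle dose, if it goes into the muscle. A TA weighs only about 50 mg, and in a small muscle the needle alone can cost far more tetanic force than its width suggests, so each placement may leave a different deficit. Use one short pass with a 31G or finer needle, at the same depth and angle for both surgeons. Deliver 5 to 10 µL slowly, since 20 to 50 µL can add swelling, or dose days earlier if the treatment allows.

Next is submaximal stimulation from variable electrode placement. Stimulate the peroneal nerve, raise the current until the twitch plateaus, then use 1.5 times that and confirm that tetanic force plateaus around 150 to 200 Hz. After that come slipping knots or knee pins, and cooling. Tie close to the myotendinous junction, watch for falling passive tension, and drip on 37°C saline.

First, plot your existing forces by surgeon and date, since any of these could differ between you. Then have each surgeon test three or four mice, measuring tetanic force before dosing and 15 minutes after, with the other leg uninjected. Twitches can miss the damage. The needle's cost in a mouse TA is uncertain, so finish with a dry pass in that other leg and retest. A drop only after injection implicates the dosing, and a similar drop after the dry pass points to the needle. Weak baselines that improve on moving the electrodes implicate stimulation.

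Aim for a coefficient of variation near 10%, where eight or nine mice per group gives 80% power for a 15% effect. If scatter persists, normalize to each muscle's predose force or the opposite leg, though neither removes variable injection damage, and balance groups across surgeons.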